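An eggplant breeder would reasonably assume that anthers yielding only shapeless callus come from a line that can't make pollen embryos. I read that such lines can produce them on a dilute, low-sugar medium with a different hormone. Which change matters is unknown.

Peptide analysts have a similar trap. Peptides with more charges than basic residues can give feeble diagnostic fragments at the default collision energy and good ones far below it, probably because they break unusually easily. In both, apparent inability partly reflects the test conditions.

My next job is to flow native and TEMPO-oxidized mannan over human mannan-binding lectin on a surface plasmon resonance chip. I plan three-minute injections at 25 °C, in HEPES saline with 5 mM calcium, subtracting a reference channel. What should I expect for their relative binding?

I'm giving a neutral polymer and a charged one identical treatment. If their optima differ, the one further from its own will be underrated. Oxidized mannan is my unpromising line or fragile peptide, and the running buffer is my medium or energy setting. I expect weaker binding, and could wrongly attribute all of it to damaged recognition sites.

Neither analogy tells me which way to adjust. In bead assays, 5 mM calcium can understate oxidized mannan's binding although it vastly exceeds the carboxylates, and 30 mM or more brings partial recovery. The mechanism is uncertain, so on a chip I can only suspect the same.

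I'll inject both dilution series at 5, 30 and 100 mM calcium, matching sample and running buffers and including blank injections. If the effect carries over, the oxidized response should climb while the native one holds, with some gap remaining.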